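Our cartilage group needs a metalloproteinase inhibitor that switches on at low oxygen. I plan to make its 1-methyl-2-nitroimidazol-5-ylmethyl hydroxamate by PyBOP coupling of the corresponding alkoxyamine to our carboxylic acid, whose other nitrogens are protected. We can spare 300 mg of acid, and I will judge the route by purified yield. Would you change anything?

Yes, attach the mask after forming the hydroxamic acid. Chemists find that particular alkoxyamine unstable, so coupling could waste your acid.

Use carbonyldiimidazole followed by hydroxylamine hydrochloride, and isolate the protected hydroxamic acid. Treat it in dry DMF at −5 °C with sodium hydride (1.5 equivalents), followed by the chloromethyl nitroimidazole (1.1 equivalents), a hazardous alkylator. Leave it for 18 hours at room temperature, never heating, because thermal runaway is possible. Yields of about 70–85% are established for di-Boc panobinostat, so pilot your inhibitor on 30 mg.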